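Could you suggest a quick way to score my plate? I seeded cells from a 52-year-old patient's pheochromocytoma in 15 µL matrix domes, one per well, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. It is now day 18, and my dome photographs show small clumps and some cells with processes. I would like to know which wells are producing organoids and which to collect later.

Most people would count inside each dome, but that could make a productive well look empty. These organoids can emerge outside the matrix from about day 14, while cells inside later contract into a dense cluster resembling a giant organoid. Evidence is limited, so check by scanning wall to wall before your next feed, then weekly. Count outside and inside structures separately, excluding dense clusters from yield. Pipette medium from a clear spot and inspect it. At harvest, save the medium and floor rinse before dissolving the dome, and keep clusters apart.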